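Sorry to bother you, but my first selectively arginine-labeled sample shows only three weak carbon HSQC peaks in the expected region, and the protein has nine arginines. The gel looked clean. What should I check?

My first guess is overlap in a sample with low signal. Arginine side chains have very similar shifts, so nine residues can easily collapse into three clusters, near 3.2/43 ppm for the delta position, 1.8/31 ppm for beta and 1.6/27 ppm for gamma. The alpha peaks, near 4.3/56 ppm, are often lost under water. Three peaks may therefore be fine, but overlapped peaks should be strong, so the weakness is what I'd chase.

Start with a fresh A280 on the actual NMR sample and a 1D proton spectrum, since a clean gel says little about final concentration or aggregation. If the protein signals are weak, concentrate to about 200 µM or more if it tolerates that. If they are broad, check by gel filtration and try a different salt concentration or pH, or a warmer temperature.

If the proton spectrum looks good, check incorporation by MS against unlabeled protein. Nine 13C6-arginines should add 54 Da, or 90 Da if they also carry 15N4. A quick clue is the natural-abundance methyl region of the HSQC: if those peaks rival your arginine peaks, labeling is probably poor. In that case, look at your dose, since in ordinary E. coli labeling can fall steeply below roughly 80 mg/L as the cells' own arginine dilutes the label. That threshold may not hold in every setup, so confirm the fix by MS on a small culture. Repeat in M9 without rich supplements, adding 120 to 200 mg/L labeled arginine 30 to 60 minutes before a three to four hour induction. An arginine auxotroph is the fallback. Check the bottle too, because arginine labeled only at the guanidino carbon gives no enriched HSQC peaks.

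If both protein and labeling are good, look at the experiment. Check carbon tuning and pulse calibration, center near 40 ppm, and set the transfer for about 135 Hz. Start with an ordinary HSQC, since constant-time versions lose a lot of signal in larger proteins. Exchanging into D2O buffer helps reveal the alpha peaks, which are usually better dispersed.

To count individual arginines when your label includes 15N, record a nitrogen HSQC in H2O, where the backbone amides should give up to nine much better separated peaks.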